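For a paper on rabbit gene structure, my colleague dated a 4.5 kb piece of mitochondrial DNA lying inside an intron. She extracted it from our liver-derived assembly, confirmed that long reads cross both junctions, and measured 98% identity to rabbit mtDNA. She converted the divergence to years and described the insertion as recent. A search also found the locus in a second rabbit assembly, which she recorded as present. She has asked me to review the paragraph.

Her checks establish that the insertion exists at that position. The date depends on its interior bases, which neither check examined. Liver yields plentiful mitochondrial reads, and an assembler or polisher may substitute their bases for the nuclear ones. A copy that is really about 90% identical could then read as 98% and appear a fifth of its age. This explanation has not been demonstrated directly, and most insertions are consistent between assemblies, so she may be right. I would hold the date until she has done the following.

First, she should return to the second assembly and measure the identity of its copy. She should also retrieve the locus by its flanks from further independent rabbit genomes and from hares, aligning everything to the same doubled rabbit mitogenome so that the circular origin breaks no alignment. Nearly equal values would support her sequence. If other rabbits are several points lower, ours is suspect.

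Second, she should settle any disagreement by building a consensus solely from raw long reads anchored in the flanks, or by sequencing flank-anchored amplicons. Failing that, the paper must say that the identity is unverified and the insertion could be far older.

Third, she should bracket the age using several genomes. A copy shared with hares predates their split from rabbits. Cleanly joined flanks suggest a later origin, whereas an assembly gap says nothing.

Fourth, she should date the corroborated sequence from alignments exceeding 150 bp, omitting the control region. If it is under roughly 10 million years old and over 80% identical, she can reconstruct the clade's ancestral mitogenome and use (1 − f) × T. T is the ancestor's age, and f is the share of changed sites where the insertion has the modern base. This formula cannot rescue overwritten sequence. For an older copy, she should divide Kimura distance by the sum of the nuclear rate, about 2.2 × 10⁻⁹ per site per year, and the segment's mitochondrial rate, averaged over species pairs as distance divided by twice the split time.

Finally, she should report a range, checked against the bracket and a mitochondrial tree.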